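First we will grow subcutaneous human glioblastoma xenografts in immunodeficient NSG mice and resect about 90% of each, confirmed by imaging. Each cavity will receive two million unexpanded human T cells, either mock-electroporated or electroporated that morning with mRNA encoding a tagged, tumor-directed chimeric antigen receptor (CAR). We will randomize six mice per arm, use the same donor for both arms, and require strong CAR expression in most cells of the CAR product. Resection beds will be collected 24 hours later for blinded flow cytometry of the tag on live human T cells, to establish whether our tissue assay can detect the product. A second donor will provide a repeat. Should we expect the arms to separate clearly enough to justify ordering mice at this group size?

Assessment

The mRNA is temporary, so the first question is whether the tag will still be there at collection. Expression after electroporation generally lasts a few days, and unexpanded T cells will hardly divide in 24 hours, so there is little dilution. Since you require strong expression in most of the product, your timing is favorable.

Contact with residual tumor could lower the signal, because engaged CARs are internalized, and tissue dissociation could cost some more. However, you are placing the cells in a cavity with most of the tumor removed, and they are unlikely all to engage antigen fully within a day. The mock cells have no tag at all. If, for illustration, a product that was 70% positive fell to 20%, it would still stand well above a background of a few percent. Dimmer staining is plausible, but erasing the difference would take nearly complete loss.

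Recovery could also be poor, since cells can leak from a cavity or die in the wound. Yet recovering just 0.1% of two million gives you 2,000 cells, enough to measure a 20% positive fraction with a counting error of about one percentage point. NSG mice lack the functional lymphocytes to reject them, and local delivery removes any need for homing. Because you read the tag within live human T cells, uneven recovery mainly changes precision, while the same-donor mock arm captures background from surgery and electroporation.

That leaves variation between animals. Six per arm gives about 80% power for a difference of 1.8 standard deviations. Even the reduced signal above, with a pooled spread of eight percentage points, would exceed two standard deviations. You are asking whether a tag is present or absent, and the second donor will show whether the answer holds in another preparation.

I am fairly confident that the arms will separate clearly at this group size. Order the mice and go ahead as planned.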